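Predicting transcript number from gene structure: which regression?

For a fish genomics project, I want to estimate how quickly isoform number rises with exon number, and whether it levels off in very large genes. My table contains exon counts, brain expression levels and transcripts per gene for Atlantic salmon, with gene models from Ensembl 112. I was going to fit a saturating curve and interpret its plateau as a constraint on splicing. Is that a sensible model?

Best answer: Your plateau could come from the annotation itself. In that release, salmon genes have at most ten transcripts. A software limit is suspected but not established. If one exists, a curve that takes every count as exact will flatten as genes approach ten, whatever splicing is doing.

Go back to the unfiltered annotation, count unique transcripts for each gene, and list how many genes have each value. Look at how sharply the list ends and whether the final value is crowded. Then recode ten as "ten or above".

Next, bin genes by exon number and report two things per bin: the fraction in that top category, and the mean among the rest. Apply this split to every bin. A rising top fraction shows that annotated complexity is still increasing even where the mean looks flat. Don't read a plateau into the remaining genes either, since dropping the tens pushes their means down further.

To argue for a biological constraint, you need evidence that can exceed ten, such as long reads covering those genes. Annotated counts alone cannot establish how many isoforms they make.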